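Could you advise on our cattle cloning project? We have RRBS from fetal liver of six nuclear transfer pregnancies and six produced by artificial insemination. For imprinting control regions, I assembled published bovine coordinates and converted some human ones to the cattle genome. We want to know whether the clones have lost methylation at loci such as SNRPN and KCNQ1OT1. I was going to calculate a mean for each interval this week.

Check where the imprint pattern actually runs in your fetuses before calculating those means. Borrowed coordinates may break one region into pieces or end too early. A deeply sequenced RRBS fragment can then be discarded, making an affected locus seem uninformative.

1. Test CpGs genome-wide, requiring 20 reads in every fetus. A 25-point difference with q ≤ 0.01 is a workable threshold.

2. Draw each locus with its gaps and about 2 kb of surrounding DNA. Show nonsignificant sites too, and show clones individually because their losses may differ.

3. Connect pieces or lengthen ends only through adjoining CpGs near 50% in inseminated controls and strongly depleted in multiple clones. Stop at the last supported site. Blanket widening adds nonimprinted DNA.

4. Apply one final interval to all fetuses, averaging the methylated-read percentages of all qualifying CpGs. Tabulate old and new scores and site counts. Controls should remain about half methylated.

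This approach rests on limited mouse evidence, and choosing edges in these fetuses may overstate loss. Check consequential changes with allele-specific reads or additional animals.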